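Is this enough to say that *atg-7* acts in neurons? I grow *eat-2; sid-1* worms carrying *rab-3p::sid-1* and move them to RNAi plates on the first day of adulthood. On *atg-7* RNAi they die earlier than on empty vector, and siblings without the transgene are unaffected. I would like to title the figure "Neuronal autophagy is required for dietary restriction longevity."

Survival curves like yours reflect knockdown in every cell that makes SID-1 at any point in the assay. Although *rab-3* is considered neuronal, its transgenes can turn on in the intestine from about adult day 5, so gut knockdown could span most of the experiment. Your siblings cannot reveal this, because they lack the transgene responsible. Losing autophagy in the gut alone can cost dietary-restricted worms roughly a tenth to a fifth of their lifespan.

Few strains have been examined, so check yours. Image a *rab-3* reporter on days 1, 5 and 10 beside age-matched nontransgenic worms. Test the RNAi strain against *elt-2*, *bli-3* and *unc-112*, with RNAi-competent and unrescued controls. Most importantly, measure fluorescent reporter silencing inside and outside neurons in aged adults.

Then knock down *atg-7* in an *eat-2; rde-1* strain rescued with *nhx-2p::rde-1*. Similar shortening means the gut could explain your result, while no effect despite verified knockdown favors neurons. For now, write "required in transgene-expressing cells, which may include the aging intestine."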